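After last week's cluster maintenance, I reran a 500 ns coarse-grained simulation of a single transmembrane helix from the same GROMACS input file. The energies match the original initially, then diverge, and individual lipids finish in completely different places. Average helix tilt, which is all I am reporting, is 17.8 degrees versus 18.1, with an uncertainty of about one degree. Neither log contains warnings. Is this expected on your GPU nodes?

Yes, this is expected for GROMACS on GPUs generally. I can't see your cluster or what the maintenance changed, but nothing you describe suggests a fault.

Parallel calculations add forces in varying order, which produces tiny rounding differences. Molecular dynamics is chaotic, so those differences grow until instantaneous energies and individual lipid positions no longer match. This happens even with the same input file on the same node, and the initial agreement is what you would expect from two runs starting identically.

What should reproduce is the averages, and yours do. The tilts differ by 0.3 degrees, well within your uncertainty of about one degree, so you can report a tilt of about 18 degrees without rerunning. Keep both trajectories, since the portions after divergence and equilibration give you extra sampling, and note the GROMACS version from each log for your methods.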